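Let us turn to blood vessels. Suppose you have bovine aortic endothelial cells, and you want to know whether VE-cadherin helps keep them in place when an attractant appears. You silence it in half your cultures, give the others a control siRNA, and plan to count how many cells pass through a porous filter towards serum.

Now, a junction takes two cells and some time. Drop freshly trypsinised cells over serum, or seed them thinly, and your controls have no junctions either. Both groups may then cross equally well. So crowd them, at roughly 120,000 per square centimetre, and starve them on the filter itself for about twelve hours, with serum-free medium on both sides. Then move the insert over serum. We are borrowing this from melanoma, and endothelium can tolerate starvation poorly, so first check that your controls survive and have VE-cadherin along their borders.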